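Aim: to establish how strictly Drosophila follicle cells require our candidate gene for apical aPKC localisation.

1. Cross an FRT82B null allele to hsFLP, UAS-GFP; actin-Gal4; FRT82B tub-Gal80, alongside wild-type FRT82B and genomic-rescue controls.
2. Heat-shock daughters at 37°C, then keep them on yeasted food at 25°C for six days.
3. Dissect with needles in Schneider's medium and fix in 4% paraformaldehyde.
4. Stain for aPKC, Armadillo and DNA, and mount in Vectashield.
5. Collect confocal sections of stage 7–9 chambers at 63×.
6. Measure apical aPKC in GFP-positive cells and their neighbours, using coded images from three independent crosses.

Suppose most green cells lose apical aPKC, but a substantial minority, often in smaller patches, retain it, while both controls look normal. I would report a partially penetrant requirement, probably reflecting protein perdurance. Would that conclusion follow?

Perdurance predicts that cells with fewer divisions since recombination retain more protein, so I need to check whether small patches here could be young clones. Follicle cells stop dividing at about stage 6, and chambers take roughly two to three days to get from the germarium to stages 7 to 9 in well-fed females. After six days, most scored clones should therefore descend from stem cells or their early daughters. They will have undergone perhaps seven or more divisions, diluting the original protein roughly a hundredfold even without degradation. Such clones should generally be large, and a small fragment of one would be just as diluted.

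The marker adds another difficulty. Cells turn green only after their inherited Gal80 has declined, so they have already had time to lose the candidate protein. An exceptionally stable protein needed in tiny amounts could outlast this, but that would not readily explain the association with small patches.

What else could those patches be? Leaky hsFLP could generate late, truly mutant clones with real perdurance. However, green indicates only insufficient Gal80, and patchy transgene expression in follicle cells could label cells that still carry the wild-type allele. Follicle cells also share cytoplasm through ring canals, which could blur labelling locally, although mainly among recent relatives. Neither control resolves this, because a falsely labelled cell and a true clone both have normal aPKC in those genotypes. Dissection damage or a linked mutation worries me less, since the normal controls and rescue support the phenotype itself.

I would report that the gene is required for apical aPKC in most marked cells, and withhold partial penetrance and perdurance until one check is made: establish independently whether the retaining cells are null, for example by detecting nascent transcripts from sequence absent in the mutant allele. I am fairly confident that the timing undermines simple perdurance, though unsure of the alternative, and the risk is understating a strict requirement.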